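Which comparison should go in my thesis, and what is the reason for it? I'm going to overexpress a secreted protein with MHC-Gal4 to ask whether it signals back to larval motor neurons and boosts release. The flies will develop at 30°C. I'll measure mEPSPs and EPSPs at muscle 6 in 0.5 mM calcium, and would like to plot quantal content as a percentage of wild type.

Quantal content is mean EPSP divided by mean mEPSP, so it rises whenever minis shrink and evoked responses hold. Driver-only larvae do exactly that: at 30°C, expect minis 35–40% smaller and quantal content about 50% above wild type. Your plot would credit this to your protein.

The offset is established, but its cause isn't. Gal4 might reduce quantal size and provoke extra release, or stock background might shrink the minis. Either way, normalize to heterozygous driver larvae reared alongside, show both amplitudes, and judge the protein against that baseline, using wild type to show the offset.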